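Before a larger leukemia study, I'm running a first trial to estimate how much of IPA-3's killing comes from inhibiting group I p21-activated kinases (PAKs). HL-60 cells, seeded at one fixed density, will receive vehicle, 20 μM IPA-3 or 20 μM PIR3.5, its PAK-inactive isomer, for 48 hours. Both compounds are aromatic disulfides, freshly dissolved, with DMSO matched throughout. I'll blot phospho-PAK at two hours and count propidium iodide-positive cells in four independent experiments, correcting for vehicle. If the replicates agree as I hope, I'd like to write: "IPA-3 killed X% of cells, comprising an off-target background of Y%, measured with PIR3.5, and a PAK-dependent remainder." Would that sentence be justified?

Matched DMSO, fresh solutions and four experiments should give you reliable death percentages. The subtraction, though, requires PIR3.5 to cause as much off-target killing as IPA-3 does, so their chemistry matters.

At 20 μM you supply 20 nmol of disulfide per millilitre. Assuming roughly half a million cells per millilitre, that is 40 fmol per cell, against perhaps a few femtomoles of glutathione and vastly less PAK. There is enough compound to strain thiol defences and modify many proteins, so off-target killing could be substantial.

Would it be equal for both isomers? They share a formula, but moving substituents around an aromatic disulfide can change its reactivity, uptake and loss to serum proteins. IPA-3 inhibits PAK covalently through that disulfide, so whatever makes PIR3.5 inactive against PAK may also make it less active against other targets. Equal concentrations need not deliver equal thiol stress, and fixing the cell density would only make any mismatch reproducible.

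The blot cannot resolve this. Phospho-PAK could fall with IPA-3 alone at two hours even if every death over 48 hours came from other reactions. Nor must the two effects add. If thiol stress and PAK inhibition each killed few cells alone but many together, there would be no separate shares to assign.

The sentence would therefore not be justified, however well the replicates agree. Run the trial, but write: "IPA-3 killed X% of cells and its PAK-inactive isomer PIR3.5 killed Y%," reporting the blot alongside and leaving the difference unassigned. Before the larger study relies on PAK dependence, test a chemically unrelated, non-disulfide group I PAK inhibitor at comparable, sustained phospho-PAK suppression. Little killing would argue that PAK inhibition alone is insufficient, while similar killing would support a role for PAK without establishing an exact percentage.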